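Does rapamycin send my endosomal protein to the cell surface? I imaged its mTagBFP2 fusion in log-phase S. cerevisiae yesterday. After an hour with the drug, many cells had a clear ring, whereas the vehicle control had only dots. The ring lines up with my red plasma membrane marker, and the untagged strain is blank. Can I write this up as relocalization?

Not yet. Many mTagBFP2 fusions produce false plasma membrane rings in budding yeast, and these come and go between experiments. Such a ring would pass both your controls, which only exclude autofluorescence and establish position.

Swap the tag for GFP, leaving promoter, linker, terminus and copy number alone. Image both strains together, with drug and vehicle, on at least three days, and score ring frequency per day. Claim relocalization only if GFP rings also track rapamycin reproducibly. If only the blue fusion forms rings, report a probable tag artifact.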